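Can a generous dose do less than a modest one? Lysine hydrochloride, used to stop glutaraldehyde cross-linking, forms its colored product fastest at an intermediate concentration. A large excess slows the reaction, probably because it also adds salt.

Likewise, a very thin layer of water-attracting polymer can keep a hydrogel implant free of scar tissue, while a thick layer can cause more scarring than none, probably through roughness. Both treatments have an optimum that is easy to pass.

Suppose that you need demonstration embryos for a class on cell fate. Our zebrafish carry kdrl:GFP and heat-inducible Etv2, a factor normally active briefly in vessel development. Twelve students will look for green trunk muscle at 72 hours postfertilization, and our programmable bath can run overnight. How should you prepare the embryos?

Automatic reheating makes overdosing easy here too, with pulse number taking the place of lysine concentration or coating thickness. The class could wrongly decide that muscle cannot change fate. Four shocks 12 hours apart leave essentially no ectopic GFP, whereas one gives a clear response. The reason is unsettled, and the rule doesn't transfer to human cultures, where days of continuous ETV2 can work and should be tried with and without withdrawal.

1. Stage the embryos to 24 hours, including siblings without inducible Etv2.
2. Heat them at 38.5°C for 30 minutes.
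3. Return them to the incubator and give no further shocks.
4. Select embryos with green fibers at 72 hours.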